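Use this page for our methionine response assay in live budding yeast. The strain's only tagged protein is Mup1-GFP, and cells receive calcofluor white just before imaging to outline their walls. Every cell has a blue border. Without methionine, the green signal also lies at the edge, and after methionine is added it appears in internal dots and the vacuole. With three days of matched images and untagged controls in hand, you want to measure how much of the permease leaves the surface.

1. Identify the source of each color, because this decides whether another construct is needed. Fusions to mTagBFP2 can form misleading surface rings that vary between experiments and survive the standard controls. That warning rests on qualitative evidence, and such rings are checked over several days with a different fluorescent protein. Our blue border comes from a wall stain and our protein carries GFP, so continue with the existing strain.
2. Draw cell boundaries from the calcofluor image. These remain visible after the green signal has moved inward.
3. Inspect stained, untagged cells in the green channel and subtract their background. This accounts for autofluorescence and any dye bleed-through.
4. Divide the green intensity in a narrow band just inside each boundary by that of the whole cell. The ratio allows comparison between cells with different expression levels.
5. Compare mean ratios with and without methionine within each day, since independent cultures are the replicates. If the ratio falls consistently, report methionine-induced internalization of Mup1-GFP.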